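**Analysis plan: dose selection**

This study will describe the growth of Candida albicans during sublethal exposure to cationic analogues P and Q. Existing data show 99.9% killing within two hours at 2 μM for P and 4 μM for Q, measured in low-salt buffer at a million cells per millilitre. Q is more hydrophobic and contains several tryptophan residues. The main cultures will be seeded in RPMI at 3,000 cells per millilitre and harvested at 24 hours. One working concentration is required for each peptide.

Q's hydrophobicity and tryptophan content suggest that it may tolerate salt much better than P. The main cultures also have about 300 times fewer cells, longer exposure and a less demanding endpoint, which together can cancel a modest salt penalty. Q could therefore inhibit growth at its buffer killing concentration, while P could need around thirty times its own. A common tenfold increase could leave no Q-treated cells to harvest, so doses will be set independently.

1. We will assess salt tolerance by repeating the killing assay in phosphate-buffered saline. Retained killing will indicate tolerance, supported by rising helicity with salt if circular dichroism is available.
2. We will test twofold dilutions from about 0.4 to 100 μM in RPMI at 3,000 cells per millilitre for 24 hours. Each IC90 will be the lowest concentration reducing the blank-corrected XTT signal by at least 90% relative to untreated controls.
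3. Working doses will start at one quarter to one half of each IC90 and be adjusted from the curves to leave enough biomass. A dose below the buffer killing concentration will be acceptable.
4. If the pilot cannot be run, a likely tolerant peptide will receive one quarter to one half of its buffer value, giving 1 to 2 μM for Q. A sensitive peptide will receive 8 to 15 times its value, giving 16 to 30 μM for P. These will be reported as extrapolated guesses.
5. A dilution plate will accompany the main cultures. Samples will be accepted only if treated cells grew substantially, but less than controls, and mostly retained intact membranes.

The link between composition and salt tolerance rests on limited, correlational evidence, so our measurements will override predictions. The doses will not be applied to dense cultures or biofilms, which can require considerably more peptide, or to plasma, where activity may be lost.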